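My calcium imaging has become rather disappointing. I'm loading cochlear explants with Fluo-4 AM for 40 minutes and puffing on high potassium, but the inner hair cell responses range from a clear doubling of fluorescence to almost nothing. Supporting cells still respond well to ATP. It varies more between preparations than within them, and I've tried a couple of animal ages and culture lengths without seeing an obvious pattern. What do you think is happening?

I suspect hair cell health varies between preparations. Supporting cells are much hardier, so their ATP responses offer little reassurance.

- Hair cells from hearing animals often deteriorate quickly, and those that last for days can regain immature properties. Neonatal ones tolerate culture, so age and culture length could mask each other's effects. Discard swollen cells or those bright at rest.
- Loading may be poor. Try 5 µM dye with 0.02% Pluronic at room temperature, then wash for 20 minutes.
- The puff may miss. Include a tracer dye and fix the pipette distance.

Run fresh P6 to P8 tissue, bath-apply 40 mM potassium with 1.3 mM calcium, and finish with ionomycin. A response to bath but not puff implicates delivery, ionomycin alone suggests unhealthy cells, and neither suggests loading. If loading stays patchy, switch to hair cell GCaMP.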